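Error bars reflect only what was allowed to vary.

In lifespan research, a fitted curve divides a treatment's benefit into lower initial risk and slower aging. That division can be highly significant yet change in the next cohort, probably because the parameters offset each other as animal care differs.

In hearing research, the artificial network layer most like a brain region stays consistent across listeners. Switch the measure of likeness, though, and another layer often wins, because the measures weight features differently.

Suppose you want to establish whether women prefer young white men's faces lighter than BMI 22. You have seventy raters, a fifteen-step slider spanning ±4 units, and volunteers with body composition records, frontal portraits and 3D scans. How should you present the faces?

Any single presentation becomes a constant whose influence your interval cannot register.

| Case | Varied | Fixed |
|---|---|---|
| Lifespan | Animals | Cohort |
| Hearing | Listeners | Metric |
| Faces | Raters | Format |

Portraits alone would yield a confident yes, and two-view scans alone an apparent no. The table can't predict this, and its cause is unknown, but frontal photographs are set just under 21 and 3D heads about 1.4 units heavier. A second cohort, useful for lifespan, barely changes the optimum here.

Give every rater both formats in randomized blocks, showing the scans front and half-profile together, with transforms built from the same men. Average the paired differences, test each format against 22, and label each optimum with its format.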